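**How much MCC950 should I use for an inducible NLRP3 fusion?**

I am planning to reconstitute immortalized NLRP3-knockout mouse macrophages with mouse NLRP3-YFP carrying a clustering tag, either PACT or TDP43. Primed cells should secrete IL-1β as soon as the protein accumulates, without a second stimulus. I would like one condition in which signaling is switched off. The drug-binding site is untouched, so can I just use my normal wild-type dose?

**Best answer**

Change the drug. Those fusions cluster and signal on their own, and MCC950 does little or nothing to them at up to 10 µM, even when it is present before the protein is made. The intact site does not make them sensitive.

Use oridonin (0.5–2.5 µM), CY-09 (1.56–6.25 µM) or RRx-001 (0.1–0.5 µM). Each gives dose-dependent suppression. G5 (0.31–1.25 µM) works too, though indirectly, as a deubiquitinase inhibitor.

Pretreat for 30 minutes, add LPS and inducer, and take supernatants for ELISA roughly 11 hours afterward. Report IL-1β as 100 × treated/vehicle for the same construct. Confirm your stock on R258W or nigericin-stimulated wild type. Choose a dose that leaves a trimerized pyrin domain signaling normally, since that construct lacks NACHT and exposes effects on priming, viability or downstream steps.

Should you run MCC950 anyway, don't call its failure NACHT bypass. Test that with a Walker A mutant, where lost activity at similar expression means NACHT is still required. For your off condition, go with oridonin before induction.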